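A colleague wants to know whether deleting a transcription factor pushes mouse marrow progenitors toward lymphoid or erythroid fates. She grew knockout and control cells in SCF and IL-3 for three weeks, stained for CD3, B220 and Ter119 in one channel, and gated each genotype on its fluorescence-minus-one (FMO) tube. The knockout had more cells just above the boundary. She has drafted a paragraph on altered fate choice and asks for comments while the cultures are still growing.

The fate claim should wait for a restain. Three-week IL-3 cultures are usually rich in mast cells, which bind antibodies nonspecifically and form a broad, dim population. An FMO omits the antibodies concerned, so its gate counts those cells as positive. The error is roughly the mast cell fraction times the share crossing the gate. A knockout that merely yields more mast cells could therefore appear to change lymphoid or erythroid output.

For each genotype, she should add FcεRIα in a separate channel and prepare a full stain, an FMO, and a full panel with the lineage antibodies replaced by controls matched for isotype, fluorochrome and concentration. All three need heparin alongside Fc block, titrated to reduce isotype staining while sparing fresh marrow positives. Each boundary belongs above that genotype's dim isotype population, where true positives should still clear it.

Support for this is qualitative, so she should confirm that the dim events are mainly FcεRIα-positive and increase when heparin is omitted. She can then compare genotypes, reporting FcεRIα-positive and FcεRIα-negative cells separately.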